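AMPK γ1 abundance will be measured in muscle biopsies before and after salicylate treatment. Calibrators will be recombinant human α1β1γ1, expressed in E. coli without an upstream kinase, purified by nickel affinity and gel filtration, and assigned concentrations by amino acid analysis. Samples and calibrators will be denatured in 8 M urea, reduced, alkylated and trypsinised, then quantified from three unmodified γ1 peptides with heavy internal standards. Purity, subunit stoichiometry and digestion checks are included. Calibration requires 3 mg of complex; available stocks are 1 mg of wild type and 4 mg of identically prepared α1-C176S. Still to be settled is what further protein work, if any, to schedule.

The calibrator has to deliver a known molar amount of three γ1 peptides after digestion. Wild-type stock falls 2 mg short, while the α1-C176S stock covers the requirement with 1 mg to spare. The issue is therefore whether a substitution in α1 could change the γ1 signal obtained per mole of complex.

Cysteine 176 lies in the kinase activation loop, and its replacement could affect redox regulation or activation by upstream kinases. That would matter in an activity assay. Here neither preparation has been exposed to an upstream kinase, no activity is measured, and the γ1 sequence is identical in both. Any conformational difference should be erased by urea, reduction and alkylation. The altered α1 peptide is not monitored, and the loss of one sulphur-for-oxygen mass difference is negligible in converting amino acid analysis to molarity.

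A more plausible route to error is assembly. If the mutant preparation held excess α1 or had lost some γ1, total protein would overstate γ1, and every biopsy would read too high. However, the substitution is remote from the γ-binding region, the complex has passed through gel filtration, and the planned purity and stoichiometry checks address this directly. Incomplete peptide release, which heavy peptide standards would not correct, is likewise covered by the digestion checks.

On the biopsy side, a treatment-induced modification of a monitored peptide would lower its unmodified form and resemble a fall in abundance. Salicylate, though, binds noncovalently at the interface between the α and β subunits and lacks the acetylating group of aspirin. A downstream modification would be unlikely to shift three separate peptides equally, and a wild-type calibrator would offer no protection against it anyway.

Calibration will use 3 mg of the existing α1-C176S complex, with its concentration assigned and checked as already planned. Confidence that it is equivalent for this purpose is high. No new expression, purification or bridging comparison with wild type will be scheduled, and the wild-type stock can remain in storage.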